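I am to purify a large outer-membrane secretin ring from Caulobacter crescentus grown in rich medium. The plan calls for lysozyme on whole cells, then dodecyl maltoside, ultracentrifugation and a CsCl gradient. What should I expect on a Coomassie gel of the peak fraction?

My enzyme goes in while a membrane still covers its substrate. Under those conditions, even a generous dose can leave a reaction unfinished. I remember that chemicals aimed at a transporter's inner face can inhibit it only partly until detergent lets enough inside.

My hidden substrate is peptidoglycan. In Bacteroidetes, leftover pieces apparently bind OmpA-like proteins into particles that copurify with large complexes. I therefore suspect that my secretin will be a minor band, which I might mistake for poor expression.

Caulobacter may differ, so I'll split the harvest. Half follows the plan. The other half gets detergent first, and I'll digest its resuspended high-speed pellet with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C, then pellet again. If I'm right, that half should have fewer wall-binding proteins.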